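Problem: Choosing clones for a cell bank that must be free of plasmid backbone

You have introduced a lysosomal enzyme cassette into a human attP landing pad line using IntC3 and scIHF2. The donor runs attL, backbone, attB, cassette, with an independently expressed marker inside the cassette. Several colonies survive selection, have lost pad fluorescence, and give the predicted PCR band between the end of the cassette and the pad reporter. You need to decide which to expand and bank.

Hold off on banking, because the targeted clones probably still contain backbone. It is tempting to assume that attL and attB recombine first and release a clean cassette circle. IntC3 instead tends to join genomic attP directly to attL, bringing in the whole plasmid. Both events give your band, and neither resistance nor fluorescence distinguishes them.

1. Draw the likely locus by opening the donor at attL: pad promoter, attP, backbone, unused attB, cassette, attL, pad reporter. It contains no attR.

2. Draw the two competitors. Whole-plasmid entry through attB puts the cassette first and the backbone second. Entry of an excised circle leaves only the cassette.

3. Test every candidate for all four junctions in this table, with parental DNA and donor plasmid as negative controls.

| Route | Pad promoter adjoins | Pad reporter adjoins |
|---|---|---|
| Whole plasmid through attL | Backbone | Cassette end |
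| Whole plasmid through attB | Cassette start | Backbone |
| Backbone-free circle | Cassette start | Cassette end |

4. Subclone the positives, since mixed colonies can combine these patterns, and sequence both junctions.

5. Verify the internal order by PCR. Establish copy number with a Southern fragment extending into the genomic flank.

6. If backbone is present, remove it in a separate step. Cre or Flp can do this only if directly repeated loxP or FRT sites flank the backbone in the integrated map. If yours lacks them, rebuild the donor and target again. Simply deleting attL redirects insertion to attB but still brings in backbone.

7. After excision, subclone again, sequence across the deletion, and confirm that backbone is undetectable before banking.

The attL preference is unexplained and has been characterized only at one locus in one cell line, after selection. Let each clone's own junctions decide its fate.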